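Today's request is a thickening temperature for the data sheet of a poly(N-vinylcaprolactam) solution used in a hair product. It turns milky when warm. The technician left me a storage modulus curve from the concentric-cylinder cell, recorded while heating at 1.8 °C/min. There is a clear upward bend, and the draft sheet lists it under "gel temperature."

That bend could read too cold. In a bulky cell, quick heating may leave the sensor behind the liquid, although that explanation is untested and experience varies between laboratories. I should therefore measure which way our instrument errs before correcting anything. I will load new solution for each of several rates from 2 down to 0.2 °C/min and use only the value at which further slowing changes nothing. The label needs attention too. Chains can associate and raise the modulus ahead of both gelation and clouding, so I will write "pre-gel onset."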